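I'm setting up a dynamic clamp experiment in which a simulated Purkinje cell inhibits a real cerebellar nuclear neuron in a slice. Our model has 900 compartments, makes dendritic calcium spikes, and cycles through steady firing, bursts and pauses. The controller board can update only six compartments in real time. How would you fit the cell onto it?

Normally you would merge branches and correct the area, but that shortens the dendrite and can erase Purkinje tonic firing (pyramidal models can lose bursts instead). Extra load is unlikely to help. Put one thin compartment with dendritic channels between the soma and three merged cylinders, starting 400 µm long and 3 µm wide. Tune its length at your axial resistivity, redoing the area correction, until every original mode returns. Lengthen it if bursts begin immediately, and try both directions if they vanish. Evidence is limited, so verify voltages against your full model.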